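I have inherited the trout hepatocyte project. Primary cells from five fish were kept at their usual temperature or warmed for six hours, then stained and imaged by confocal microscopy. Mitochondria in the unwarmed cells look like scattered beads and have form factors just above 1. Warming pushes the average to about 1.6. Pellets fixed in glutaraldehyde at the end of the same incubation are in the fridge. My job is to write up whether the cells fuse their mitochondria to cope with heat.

Those beads bother me. Since form factor equals perimeter²/(4π × area), a circle scores 1 and can only go up. A bead stretching into a tubule would raise it, but so would a bead pinching in half: two equal touching circles score 2. With resolution around 200–250 nm, the confocal could easily miss the neck between them.

What I need to know is whether the mitochondria grew or shrank, so the pellets should go for transmission electron microscopy first. I will trace 100–150 profiles at each temperature, spread over the five fish, and record the longest span of each, its maximum Feret diameter. A slice can make a long mitochondrion look short, so I will plot entire distributions alongside the means for each fish.

A shift toward smaller profiles would favor fragmentation despite the higher score. A shift toward longer ones, backed by unbroken tubules in the raw images, would favor elongation. I have no evidence yet on which happens in trout. Until the sections come back, my draft will report only reduced circularity.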